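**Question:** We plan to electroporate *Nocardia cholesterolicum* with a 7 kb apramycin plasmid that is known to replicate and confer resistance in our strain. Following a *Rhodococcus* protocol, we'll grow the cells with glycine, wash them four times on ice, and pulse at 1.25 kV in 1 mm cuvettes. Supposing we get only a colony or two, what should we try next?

**Best answer:** Most people would blame the vector, but you already know that yours works in this host.

I'd look at the handling you've inherited from another species. Related cells can respond differently to the same treatment, and if it makes them stick together, those inside a lump are probably screened from whatever you're delivering.

For you, that treatment is the icy wash. Clumped cells probably meet less plasmid and an uneven pulse, so you could spend weeks changing voltages when the trouble began earlier.

Cold washing can make *N. cholesterolicum* clump and transform poorly, while room-temperature washing tends to give smoother suspensions and many more colonies. The evidence is limited to one strain, so test this before touching the pulse. Split a culture, and give each half three water washes and one in 10% glycerol, one half cold and the other at room temperature. Match the final densities, chill both equally, and inspect them under a microscope before pulsing. Compare colonies per microgram, corrected for the fraction plated, and repeat with independent cultures. Adopt the temperature that keeps your cells apart and transforming.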